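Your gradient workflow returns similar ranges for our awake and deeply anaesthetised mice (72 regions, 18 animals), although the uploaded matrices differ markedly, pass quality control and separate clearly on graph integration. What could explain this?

My best bet is that the workflow discards the difference that your integration measure detects. With coarse parcels, the usual 10% density and normalised angle kernel can miss anaesthetic contraction of the gradient. I can't see the run's settings or matrices here, so I'd check these in order.

1. The threshold and kernel may be hiding the contrast. Keeping 10% of 72 regions leaves about seven connections per row. Under deep anaesthesia these can be mostly noise or local neighbours, and normalised angle then compresses the similarities. Try plain cosine at 10%. The best settings for mice are uncertain, so plan a sweep of both kernels at 10, 20, 30, 50 and 90% (BrainSpace sparsity 0.9 down to 0.1). Alpha matters little, so leave it at 0.5. A few poorly connected regions can stretch the range, so check that every graph is connected, raising density for all scans if not, and compare the standard deviation or 5th to 95th percentile spread. Compare states only within identical settings, and check that the direction agrees. Report the whole sweep with standardised effect sizes as a follow-up to your original analysis, without choosing by p-value.

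2. The difference may mainly be strength. Row-wise thresholding and either kernel retain the pattern of connections but ignore their overall scale, so much weaker connectivity can give the same range. Correlate the awake and anaesthetised edge weights, then recompute integration at matched density and mean weight. If the patterns agree and the separation fades, you have your explanation, and should report strength alongside range.

3. The scores may have been normalised. Z-scoring, unit-length eigenvectors or Procrustes alignment with scaling can erase differences in spread. Measure range on eigenvalue-scaled diffusion components, with the same diffusion time throughout, and align by rotation and reflection only. Also confirm that each scan gets its own embedding.

4. Gradient one may be a different axis in each state. Inspect the first three unaligned maps and their eigenvalues, then align five to ten components to a common template and compare matching axes.

5. Burst suppression may be dominating the deep scans. It produces widespread synchrony that can greatly alter graph measures. Look for large shared bursts in the time series, and analyse those animals or periods separately.

The first three take minutes and need only the matrices and script. If the ranges still match after these checks, report the difference with its confidence interval, paired if the same mice provided both states. Dispersion across the first three gradients is a useful secondary measure, but integration can change while range stays put.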